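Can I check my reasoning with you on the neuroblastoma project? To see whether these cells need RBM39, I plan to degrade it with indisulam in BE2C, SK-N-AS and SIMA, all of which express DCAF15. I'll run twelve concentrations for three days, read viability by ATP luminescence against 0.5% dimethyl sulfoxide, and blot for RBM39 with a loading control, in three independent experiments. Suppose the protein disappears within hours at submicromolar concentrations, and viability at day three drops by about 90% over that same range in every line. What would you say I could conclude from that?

Let's follow one cell. Indisulam enters and glues RBM39 to DCAF15, and within hours the protein is ubiquitinated and destroyed. The drug stays in the well, so newly made RBM39 should meet the same fate. Exons get skipped, introns are retained, and over the next day or two the cell runs short of correctly made proteins. Its neighbour in the control well sees the same 0.5% DMSO, which is usually tolerated, and keeps dividing.

Could our cell be suffering from something else? Indisulam also degrades RBM23 and inhibits carbonic anhydrases. One of those would have to cause most of the damage, over the same concentrations as RBM39 loss, in all three lines. That is unlikely, since RBM23 is generally dispensable and carbonic anhydrase inhibition is poorly cytotoxic in ordinary buffered culture.

Now we lyse the cell on day three. Is it dead, or just stalled and low on ATP? A modest fall in ATP per cell won't explain a tenfold drop. Arrest could contribute much more, because controls doubling roughly daily would grow eightfold, leaving a stalled well almost 90% lower. Either outcome, though, means the cell needed what it lost.

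So we can reasonably conclude that all three lines depend on RBM39 for growth or survival, with rapid degradation preceding the viability loss at matching doses. Rescue with degradation-resistant RBM39, such as G268V, would make the attribution definitive. To say that the cells die, we'd add a day-zero reading and a death marker.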